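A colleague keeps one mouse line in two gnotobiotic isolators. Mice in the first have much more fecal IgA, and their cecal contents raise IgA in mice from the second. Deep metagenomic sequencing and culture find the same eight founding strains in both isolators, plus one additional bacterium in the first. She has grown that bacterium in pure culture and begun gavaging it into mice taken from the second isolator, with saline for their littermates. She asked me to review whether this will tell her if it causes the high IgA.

The usual approach is to give an isolate to unaffected or germ-free mice, and its flaw is that a true driver can look inactive in them. Cecal contents carry a whole community, so their success does not show that the recipient has the partners a lone isolate may need. When two colonies differ in many organisms, the safer screen is to abolish the trait in affected mice with an antibiotic and add isolates back, using untreated and antibiotic-only mice from that colony as controls.

Here, however, both isolators hold the same eight founding strains. Every bacterium that lives beside the candidate in the donors is already in the recipients, and adding it recreates the donors' full membership. No partner is missing. An antibiotic would only disturb a well-matched background, so she should continue as planned.

1. Confirm the culture's identity and purity, so that any effect can be assigned to it.
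2. Keep the isolate and saline groups balanced for age and sex. House them separately under gnotobiotic conditions, with several cages per group, because cage mates share bacteria.
3. Finish dosing both groups on the same schedule, and sample age-matched mice from the first isolator to define the full trait.
4. Sequence feces to verify that the candidate has established, that the founding strains remain, and that the controls have not acquired it.
5. Measure fecal IgA over several weeks, since the response takes time to develop, and account for cage in the analysis.
6. Compare the isolate group with the saline group, then see how much of the gap between isolators has closed.

A rise to the donor level would show that adding this bacterium to this community is enough to produce the trait. If it establishes well and IgA stays low, she can take that as a real negative at the age and duration tested. I recommend no change of recipient.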